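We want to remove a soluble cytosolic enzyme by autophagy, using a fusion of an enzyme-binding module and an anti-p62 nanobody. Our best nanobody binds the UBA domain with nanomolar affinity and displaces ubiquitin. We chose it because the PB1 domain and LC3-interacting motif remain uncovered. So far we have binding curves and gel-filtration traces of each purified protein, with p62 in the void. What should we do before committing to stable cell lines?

Find out whether p62 remains oligomeric with your nanobody bound. Leaving PB1 uncovered does not ensure this, because a UBA nanobody can disassemble full-length p62. Autophagic capture needs many LC3-interacting motifs close together, supplied either by p62 oligomers or by cargo that gathers many receptors. Your soluble enzyme would depend on the oligomers.

1. Run wild-type p62 and the assembly-defective K7A/D69A mutant on the same column. Use the mutant's measured position, since disordered regions make globular standards misleading.
2. Titrate nanobody against fixed p62 until it exceeds the subunits and its free concentration is well above the dissociation constant. Run nanobody alone too.
3. Collect from the void through the free-nanobody peak. If assembly is lost, expect p62 near or slightly ahead of the mutant, despite roughly 13 kDa added per nanobody.
4. Check on gels that the missing p62 reappears at full length, excluding precipitation and proteolysis. Matching the mutant does not prove that it is monomeric.
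5. Count large particles by negative-stain electron microscopy, and count puncta in nanobody-expressing cells with and without bafilomycin A1. A decrease that survives lysosomal blockade argues against faster clearance, although ubiquitin competition could also cause it.
6. Try the degrader on soluble, oligomeric and organelle-bound mCherry-GFP reporters, scoring red-only puncta and protein loss. Include p62 fused directly to the targeting module as a positive control, and verify that the degrader requires p62 and ATG5.

If the nanobody shifts p62 late, and only the direct fusion clears the soluble reporter, switch to a binder that preserves oligomers. Keep the disruptive one for dense cargo such as mitochondria. Artificially multimerizing your enzyme may not cluster it enough.

This behavior is documented for a single nanobody, and neither its mechanism nor the necessary cargo density is known. Yours may leave assembly intact, which these checks will reveal.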